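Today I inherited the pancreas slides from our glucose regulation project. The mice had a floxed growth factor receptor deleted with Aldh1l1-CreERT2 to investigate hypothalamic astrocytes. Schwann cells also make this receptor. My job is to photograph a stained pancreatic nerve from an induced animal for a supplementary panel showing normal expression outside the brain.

I cannot call that expression normal yet. This line can reduce a floxed protein in tongue nerves, whose Schwann cells express Aldh1l1, so pancreatic nerves might be dimmer too. That evidence is slim and may not transfer, so I will check here with Aldh1l1/S100 staining and a Cre reporter if available. One positive photograph would conceal partial loss. I will measure background-subtracted receptor within S100-defined nerves and compare mouse averages against tamoxifen-treated Cre-negative littermates before writing the caption.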